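As its culture ages, the marine microbe Schizochytrium can silence a targeted gene less effectively than it did at first. The hairpin RNA responsible is still encoded in its genome, under a promoter chosen for steadiness. The decline is possibly due to the lack of an enzyme that amplifies silencing.

Volunteers who repeat a stressful public-speaking test can similarly stop dwelling on it afterwards, perhaps because it is familiar, although their pulse still rises. The biology differs, but in each case an effect that is clear at first weakens with continued or repeated treatment.

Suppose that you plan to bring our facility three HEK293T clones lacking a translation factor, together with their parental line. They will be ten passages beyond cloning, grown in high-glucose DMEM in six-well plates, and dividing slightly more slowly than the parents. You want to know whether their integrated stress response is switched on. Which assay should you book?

We start by asking how old the perturbation is, because a prolonged one may leave much fainter traces than a fresh one. Your deletion is continuously present, like the hairpin, and your cells have probably adapted. As with the volunteers, some outputs may have gone quiet while others persist, so the wrong choice could give a false negative.

Which output persists has to be learned from the cells. In K562 knockouts, chronic mild activation can raise ATF4 translation without visibly changing phospho-eIF2α, CHOP or ATF4 target transcripts. A strong thapsigargin control doesn't validate those assays for weak signals. We suspect this may extend to your line, and recommend booking flow cytometry.

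Use a red reporter preceded by ATF4's upstream open reading frames, with GFP driven separately by an identical promoter. Reserve four days, collecting at least 5,000 single cells per sample. Include vehicle, ISRIB titrated around 500 nM for 24 hours, and rescue with the blue-tagged factor against the tag alone. Genuine activation should raise red/GFP across clones, with both ISRIB and rescue moving it toward parental values.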